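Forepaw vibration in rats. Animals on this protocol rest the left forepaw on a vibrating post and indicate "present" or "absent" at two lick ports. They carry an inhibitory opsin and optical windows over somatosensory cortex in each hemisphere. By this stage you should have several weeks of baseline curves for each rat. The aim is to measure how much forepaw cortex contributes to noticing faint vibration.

A quick comparison of hemispheres could mistake a changed willingness to answer for numbness. Contralateral silencing can favour "absent" and ipsilateral silencing "present", so their difference overstates the loss. Even against laser-off, the contralateral threshold rise may be several times the bilateral one.

1. Map the forepaw area on each side, so that the targets correspond.
2. Interleave contralateral, ipsilateral and simultaneous bilateral silencing. This is the essential step, since bilateral silencing can cancel the bias and expose slope losses that unilateral fits miss. An untested but reasonable split is 12% each, 10% light off the brain and 54% no laser.
3. Cross all conditions with all amplitudes. Include zero to measure false alarms, and sample densely near threshold, since strong stimuli can survive incomplete silencing.
4. Match light per site, because unequal suppression could prevent cancellation. Alternate a single beam rapidly, blank it in transit, and aim its second spot off the brain on unilateral trials. Verify suppression by recording.
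5. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) per condition. Report bias, b0, and sensitivity, b1, because threshold, −b0/b1, mixes them. Add false alarms and d′ = z(hit rate) − z(false-alarm rate) at each amplitude.
6. Set the cohort size from pilot variability between rats, since the bilateral effect may be small.
7. Compare everything with laser-off. Sensory loss predicts little ipsilateral change and a bilateral deficit at least as large as the contralateral one. Imbalance predicts opposite shifts in b0 and false alarms that vanish bilaterally. Both may occur.
8. Confirm that bias cancels before taking the bilateral sensitivity loss as the cortical contribution. Support comes from limited work on passive whisker detection in mice, and labs disagree, so paws may differ.
9. Swap the ports in some rats. Decision bias follows the answer's meaning, whereas motor bias follows lick direction.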